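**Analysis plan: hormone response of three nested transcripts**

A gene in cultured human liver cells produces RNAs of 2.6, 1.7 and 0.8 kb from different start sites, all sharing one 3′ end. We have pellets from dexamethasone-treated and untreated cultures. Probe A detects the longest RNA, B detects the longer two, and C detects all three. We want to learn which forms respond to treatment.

We will identify molecules by their droplet PCR patterns: ABC, BC or C alone. This depends above all on making one continuous cDNA per RNA, since hexamers or pooled reverse primers would manufacture apparent short forms.

One-step RT-ddPCR with Poisson correction can approach electrophoresis for two regions on purified synthetic RNA, even around 9 kb. For our cellular transcripts, we choose single-primer two-step, which can preserve nearly 3 kb. Either may make intact RNA appear truncated, and laboratories obtain different results for unknown reasons, so validation comes first.

1. **Validate.** Run full-length DNA, aiming for under about 6% partial patterns. Then process full-length synthetic RNA and compare its Poisson-corrected intact fraction with electrophoresis to expose premature enzyme stops.
2. **Extract.** Work cold, pipette gently and seek an RNA integrity number above 9. Degradation can shift counts severalfold toward short forms.
3. **Copy.** Reverse transcribe about 500 ng of DNase-treated RNA in a tube with SuperScript IV and one gene-specific primer just downstream of C.
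4. **Dilute.** Use a series to find where fewer than 20% of droplets contain any target.
5. **Assemble.** Each 20 µL receives 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, 900 nM of each primer and 250 nM of each probe. Two probes sharing a dye get 250 and 500 nM. Generate droplets, seal and cycle.
6. **Count.** Estimate longest-form copies per droplet as −ln(1 − f), where f is the ABC fraction of all droplets. Approximate BC and C-only forms likewise. Divide by droplet volume, correct for dilution and compare treatments.
7. **Challenge.** An ABC share that falls on dilution suggests chance co-occupancy. Knock down the longer forms by about 80%; steady C-only counts suggest little artificial truncation.

Counts cover only molecules retaining the priming site. Sequence outside the assayed span is unverified, and absolute full-length conversion efficiency is unknown.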